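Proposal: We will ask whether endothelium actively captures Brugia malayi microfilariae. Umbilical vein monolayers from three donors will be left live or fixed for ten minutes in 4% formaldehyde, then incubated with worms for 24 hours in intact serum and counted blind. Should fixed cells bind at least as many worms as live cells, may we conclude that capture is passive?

Review: The inference rests on one comparator, itself the product of a drastic intervention. Whatever such a comparator adds to the readout is taken off the estimated effect. In RNA splicing assays, for instance, a "neutral" control sequence can suppress a splice site, so true suppressors tested against it seem inactive.

Your fixed cells could likewise lose an active means of capture while gaining an artificial one. You would then call attachment passive whether or not it is. This is a practical concern, because aldehydes can boost adherence in this system by an order of magnitude or more. The explanation may be cross-linking, and other groups' findings are mixed, so measure the effect in your hands.

Please relabel the fixed arm as a surface modification and add unfixed, metabolically inactivated cells. Use sodium azide for two hours at 37°C, titrated to the lowest effective dose that preserves confluence, followed by five warm PBS washes. Such cells seem to bind about as well as live ones, but recovery would give that result too, so verify inactivity after washing and at 24 hours. Claim that metabolism is unnecessary only if the 90% interval for the azide-to-live ratio falls within a margin set beforehand.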